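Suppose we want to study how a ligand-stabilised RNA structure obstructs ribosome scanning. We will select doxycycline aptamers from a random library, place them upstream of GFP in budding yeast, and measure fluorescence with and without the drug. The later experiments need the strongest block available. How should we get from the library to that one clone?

Start with what makes a sequence abundant. In Capture-SELEX, it must dock on a bead-bound oligonucleotide and then leave when ligand arrives. Ignoring amplification bias, its recovery per round is:

recovery = fraction docked × fraction released.

Repression in yeast appears nowhere in that product. A sequence recovered half as well as its competitors falls behind over a hundredfold in seven rounds, however well it regulates.

Capture does yield far more switches than columns. Yet in one doxycycline library, at least, a poorly docking, roughly sevenfold yeast regulator stays rare under capture and turns up in a late column pool.

So test the first factor. Load separate bead portions with equal amounts of two labelled RNAs, one a reliable capturer and the other a known aptamer with your docking sequence paired internally.

A column needs no docking, so it offers another route, without any promise of a better hit. Pool fluorescence averages over clones and conceals rare switches, so screening must be individual.

We will use capture and, if the folded aptamer loads much worse, add a column and screen about 100 clones per late pool.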